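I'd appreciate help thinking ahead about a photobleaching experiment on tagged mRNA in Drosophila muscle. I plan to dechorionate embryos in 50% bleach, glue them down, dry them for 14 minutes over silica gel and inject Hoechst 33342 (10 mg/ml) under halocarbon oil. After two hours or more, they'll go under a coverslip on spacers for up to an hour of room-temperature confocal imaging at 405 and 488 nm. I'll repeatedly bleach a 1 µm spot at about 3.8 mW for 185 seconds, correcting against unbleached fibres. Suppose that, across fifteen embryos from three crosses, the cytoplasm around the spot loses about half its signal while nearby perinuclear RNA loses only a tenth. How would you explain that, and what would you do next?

Repeatedly bleaching one spot destroys the fluorescence of molecules that pass through it. Any pool exchanging with that spot gradually dims, while molecules held elsewhere stay bright. Your unbleached fibres correct for the fading caused by imaging itself.

That interpretation needs living tissue, so could the preparation or laser be producing the pattern? Dechorionation, brief drying and injection under halocarbon oil are routine, the oil passes oxygen, and spacers prevent crushing. The bleach is intense, but a few milliwatts of visible light cause little heating in nearly transparent tissue, and photochemical damage is concentrated around the spot. Both pools also share the same mounting and the same fibre. Injury would have to immobilise perinuclear RNA selectively while leaving the RNA nearest the beam mobile, consistently in fifteen embryos, which is unlikely.

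Your result therefore indicates two pools with different mobility. Much of the cytoplasmic RNA moves through the spot within three minutes, whereas perinuclear RNA exchanges slowly, consistent with anchoring or local confinement. The remaining cytoplasmic half need not be immobile, since it may simply not have reached the spot yet.

Next, I would compare loss curves for the two pools at matched distances from the spot, then bleach a perinuclear patch directly and follow its recovery to estimate residence time. After that, perturb candidate anchors, such as microtubules or nuclear envelope proteins, and see whether perinuclear RNA begins to drain like the cytoplasmic pool.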